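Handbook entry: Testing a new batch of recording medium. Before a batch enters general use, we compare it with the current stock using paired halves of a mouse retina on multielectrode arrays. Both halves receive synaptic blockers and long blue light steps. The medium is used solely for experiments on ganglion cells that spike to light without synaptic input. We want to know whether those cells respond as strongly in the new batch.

Extracellular electrodes reveal a melanopsin current only when it changes spiking. Weak currents probably need synaptic drive to do that, so blockade can hide most candidates in a census of all types. A census calls for an additional drug-free comparison of cone-matched, rod-saturating spectra, accepting either a selectively late melanopsin effect or a response under blockade. Labs disagree on how well that works, so check it against knockouts before using it.

Here, the cells of interest are exactly those that spike without synaptic input. Blockade selects them directly, so follow the standard procedure.

1. Dark-adapt for 90 minutes and mount one half in each medium. Equal handling keeps light history from resembling a batch effect.
2. Match temperature, oxygenation and flow, because each can change firing.
3. Record responses to 500 ms flashes to establish that the tissue is healthy and contacts the electrodes.
4. Perfuse 80 µM DNQX with 130 µM DL-AP4 and repeat the flashes. The fast responses must disappear, or surviving rod and cone signals could be scored as intrinsic.
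5. Present ten 10 s steps at 460 nm and about 15.7 log melanopsin-effective photons/cm²/s. Leave 90 s between them, since recovery is slow.
6. Move a 10 s window from onset to 15 s after offset, so that delayed peaks are included. Keep units whose peak exceeds the preceding 10 s baseline at p < 0.0025.
7. Compare amplitude, latency and responder yield between halves across several mice. Alternate which half receives the new batch, so that retinal region does not bias the decision.
8. Log the result as applying to cells that spike under blockade, since their subtypes have not been established anatomically.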